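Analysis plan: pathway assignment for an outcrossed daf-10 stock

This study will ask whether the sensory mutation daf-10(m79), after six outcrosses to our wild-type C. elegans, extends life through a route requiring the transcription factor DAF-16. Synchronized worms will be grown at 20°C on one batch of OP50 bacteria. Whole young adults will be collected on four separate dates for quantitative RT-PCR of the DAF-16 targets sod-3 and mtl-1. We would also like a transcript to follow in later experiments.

The primary endpoint will be the lifespan extension that remains when daf-16 is deleted. Expression cannot serve that purpose, because daf-10(m79) needs DAF-16 for most of its longevity at 20°C without raising either transcript in whole young adults.

Assay control. Each collection will include a matched daf-2 insulin receptor mutant, in which both genes are induced. We will normalize to three reference genes. If daf-2 shows no induction, we will repair the assay before interpreting any expression data.

Primary analysis. We will cross in the null allele daf-16(mu86) and score wild type, daf-10, daf-16 and the double side by side, in independent repeats. From mean lifespans we will calculate:

A = daf-10 / wild type

B = double / daf-16

The null is the baseline for B because it is short-lived itself. We will report A, B and B/A with confidence intervals. If B lies between 1 and A, dependence is partial, and if B falls to 1, it is complete. Only close agreement between B and A would direct us to other pathways. Dependence will be described as a requirement for DAF-16, with no claim that its activity is increased.

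Marker analysis. In the same four strains, we will first try the repressed targets dod-24 and T24B8.5. Both fall in daf-10 mutants, but whether those decreases need DAF-16 remains to be established. The induced target sodh-1 will be scored separately. For each gene, we will subtract the mean reference cycle threshold from its own and analyse this ΔCt by two-way ANOVA, with daf-10 and daf-16 genotypes as factors. A marker passes only if the interaction shows a smaller change without daf-16. For genes that fail, we will examine the nuclear receptor DAF-12, which the dod-24 decrease requires, and immune signalling, since these genes also respond to infection.

Whether or not a marker passes, we will assign the pathway from A and B.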